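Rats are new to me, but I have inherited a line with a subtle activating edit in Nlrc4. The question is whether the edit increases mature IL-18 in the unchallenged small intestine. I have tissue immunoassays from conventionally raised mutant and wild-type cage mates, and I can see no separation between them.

I cannot call this negative yet. Normal flora may induce enough IL-18 in every rat to conceal the edit, and sharing cages only shares that background. I will compare germ-free littermates of both genotypes alongside conventional ones, blot whole ileum for cleaved IL-18, and test whether the genotype gap widens without microbes. The wild-type signal should largely fade, whereas mutation-driven cleavage may remain. Since I am extrapolating from limited mouse evidence, my first check will be whether germ-free wild-type rats really lose most of their IL-18.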